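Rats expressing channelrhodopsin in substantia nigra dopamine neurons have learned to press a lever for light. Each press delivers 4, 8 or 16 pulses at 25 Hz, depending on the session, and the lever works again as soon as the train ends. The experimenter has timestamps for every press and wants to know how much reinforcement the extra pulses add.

Observed rate is roughly min(rate the reward motivates, fastest possible pressing). Continuously available trains can all reach that second limit and tie. If weaker trains cannot sustain pressing across a gap, adding one separates them. So start with a 1 s lockout after train offset and compare all presses, including unrewarded ones. Pilot the wait, because labs differ: 3 s can suppress mice, whereas gradually trained rats can tolerate 20 s. Also try 5–10 presses per reward, which may collapse responding but can separate frequencies in rats. Separation by duration needs checking.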